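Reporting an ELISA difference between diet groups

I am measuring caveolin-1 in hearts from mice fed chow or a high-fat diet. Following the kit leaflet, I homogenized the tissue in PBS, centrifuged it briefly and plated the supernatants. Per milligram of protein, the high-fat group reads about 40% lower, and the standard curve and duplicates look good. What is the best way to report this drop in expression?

Membrane proteins in detergent-free homogenates partly sediment even in gentle spins, and the share can differ between groups. Your drop could therefore be caveolin that you discarded. Before reporting it, measure uncleared homogenate solubilized in SDS, using a western if the kit cannot tolerate that. Also resuspend each pellet to its supernatant's volume, solubilize both alike, assay equal volumes and calculate pellet/(pellet + supernatant). Only a lower uncleared total shows less caveolin. An unchanged total with a larger pelleted share indicates redistribution, which normalizing per milligram cannot correct.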